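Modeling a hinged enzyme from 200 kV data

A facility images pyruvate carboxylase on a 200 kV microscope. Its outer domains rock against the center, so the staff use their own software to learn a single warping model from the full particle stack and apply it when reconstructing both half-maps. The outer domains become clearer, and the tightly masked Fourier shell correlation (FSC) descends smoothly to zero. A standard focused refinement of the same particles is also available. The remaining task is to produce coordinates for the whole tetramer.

A shared warping model can correlate background noise between halves, and tight masking can hide this. Before building, calculate the unmasked FSC from both reconstructions' unfiltered half-maps, out to Nyquist. A high-frequency plateau or rise unique to the warped map suggests overfitting. In that event, use that map only for restrained fitting of mobile domains, low-pass filtered to their local resolution and well short of the affected frequencies. Refine the complete model against the focused map with reference restraints. If the curve is clean and the density improves, the warped map can serve throughout.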